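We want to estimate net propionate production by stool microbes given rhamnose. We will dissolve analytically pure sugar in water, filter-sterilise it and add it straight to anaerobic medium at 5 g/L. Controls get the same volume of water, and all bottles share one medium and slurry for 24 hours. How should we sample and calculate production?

Best answer: Whenever you infer production from a final amount, ask whether anything else adds to it that the blank lacks, because that would inflate your estimate. Digested foods pose exactly this problem. They can bring organic acids with them even after long dialysis, so their cultures may finish above a water control without making anything, and each needs a starting measurement.

For that to happen, the addition has to contain the acid. Yours is a pure sugar in water, with no food matrix or digestion step to supply propionate. Whatever comes from the medium and stool is equally present in the controls.

Use the ordinary endpoint comparison. Sample replicate bottles at 24 hours, centrifuge, and assay the supernatants. Subtract the control mean from the rhamnose mean, and report that, with its uncertainty, as net propionate production attributable to rhamnose.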